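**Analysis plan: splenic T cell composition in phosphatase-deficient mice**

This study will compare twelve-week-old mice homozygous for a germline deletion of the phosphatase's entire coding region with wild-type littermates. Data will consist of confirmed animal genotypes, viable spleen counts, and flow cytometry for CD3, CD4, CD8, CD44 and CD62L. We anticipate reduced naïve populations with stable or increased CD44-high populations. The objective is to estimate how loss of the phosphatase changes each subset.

**Assignment of genotype.** The anticipated pattern can reflect outgrowth of undeleted cells when gene loss depends on CD4-Cre recombination. These animals inherit the deletion on both chromosomes, so every T cell lacks the gene. All subsets will be analyzed under the animal's genotype.

**Outcomes.** We will gate live, single CD3-positive cells, separate the CD4 and CD8 lineages, and divide each into naïve, CD62L+CD44+ and CD62L−CD44+ populations. Absolute numbers will equal each population's fraction of live cells multiplied by the viable spleen count. These will be the primary outcomes, because loss of naïve cells alone raises the CD44-high percentage.

**Comparison.** Each mouse will be one replicate. Log-transformed counts will be modeled by genotype, accounting for sex and litter. We will report fold changes with 95% confidence intervals and apply Holm's correction to the six tests.

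**Interpretation.** Stable CD44-high counts will be reported as preservation of mutant memory-phenotype cells. Higher counts will be reported as their accumulation, and discussed in terms of altered differentiation or homeostatic expansion.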